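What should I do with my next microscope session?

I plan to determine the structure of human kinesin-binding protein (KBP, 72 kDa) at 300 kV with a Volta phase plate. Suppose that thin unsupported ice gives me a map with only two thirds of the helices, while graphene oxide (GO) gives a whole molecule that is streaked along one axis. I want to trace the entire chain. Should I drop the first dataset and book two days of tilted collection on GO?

Best answer: Go back to that first dataset before booking anything. In thin unsupported ice, roughly a fifth of KBP particles are intact, although the partial majority dominates the map. Their broad views complement the narrow range on GO that causes your streaking.

Start from the full particle stack, since the subset behind your map may already exclude them. Remove the dominant partial classes, then repeat 2D classification on everything left, asking for more classes. Use your GO averages to recognize whole molecules, and keep every sharp, complete class, however sparse. Make this selection in 2D, as limited evidence suggests that 3D classification separates the forms less accurately.

Check that these classes add views scarce on GO, then merge them with the intact GO particles. Given enough of them, the map becomes isotropic. Confirm that directional resolution improves and the previously absent helices stay clear.

If you recover too few, spend your session on untilted thin ice, using holey gold at 0.3 mg/ml. Tilting costs signal but can help proteins this small, so if views are still missing, collect a trial at 30–35°.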